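How can a cell be present and still go uncounted? Isolate neutrophils from blood and they leak myeloperoxidase, the enzyme some analysers use to recognise them. The paler ones get recorded as another cell type altogether.

In tumors, some vaccine-induced T cells escape receptor-binding probes, probably because their receptors are too few or too weak. A cytokine test can still reveal them. The mechanisms differ, but each tally depends on a property that can fade.

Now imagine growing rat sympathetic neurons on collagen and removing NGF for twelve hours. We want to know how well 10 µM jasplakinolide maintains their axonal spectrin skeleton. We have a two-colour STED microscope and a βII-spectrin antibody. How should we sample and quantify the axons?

We need to find structures whose label might itself be a casualty, and searching by label favours the unharmed. A spectrin-free stretch would be our overlooked T cell, inflating the apparent rescue.

In mouse sensory axons, this dose keeps most regions periodic yet clears spectrin from some, and we don't know why. Withdrawal scrambles the pattern without reducing coverage. For sympathetic neurons, that gives us grounds to check.

Give the second colour to βIII-tubulin and select by it alone. Run drug and vehicle with and without NGF. Favour distal axons, since healthy proximal sensory axons appear poorly periodic, and validate that zone in your controls. Then score periodicity and spectrin-covered length separately, comparing drug-only with vehicle coverage to settle whether gaps arise here.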